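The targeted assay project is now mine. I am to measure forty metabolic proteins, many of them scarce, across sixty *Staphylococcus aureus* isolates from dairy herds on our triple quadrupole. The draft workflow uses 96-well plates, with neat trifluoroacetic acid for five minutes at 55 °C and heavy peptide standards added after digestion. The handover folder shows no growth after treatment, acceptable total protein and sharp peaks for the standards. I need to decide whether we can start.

Nothing in that folder tells me whether the bacterial peptides will be there. The standards bypass extraction, and in *S. aureus* this acid step can leave killing and total protein looking fine while identifiable peptides fall by more than half. Changing the detector won't repair a preparation problem.

My default will be bead-beating: hot 2% SDS, then 0.1 mm silica for three 45-second bursts at 6.5 m/s with 90-second pauses, followed by SP3 cleanup and digestion. I'll verify inactivation separately.

Acid would be easier in plates, and little is known about how its shortfall varies among isolates. I'll therefore pick a few diverse ones and prepare a single culture of each both ways, in triplicate. Equal peptide loads go onto our discovery instrument under fixed settings, without match-between-runs. I'll count fully cleaved peptides, then check native target signals and precision on the triple quadrupole. Acid stays only if it performs comparably.

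I won't assume hotter acid is the answer, since exceeding 2 minutes at 85 °C substantially hydrolyses proteins.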